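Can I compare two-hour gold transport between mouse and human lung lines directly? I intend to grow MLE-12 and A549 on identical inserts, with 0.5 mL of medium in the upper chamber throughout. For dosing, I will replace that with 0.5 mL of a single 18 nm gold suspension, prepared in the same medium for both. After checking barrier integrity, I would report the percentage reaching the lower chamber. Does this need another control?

**Best answer:** Your design is fine. Extra care is needed when these lines are exposed to air, because MLE-12 then retains a much deeper liquid layer than A549. Equal aerosol doses start at different concentrations and distances from the cells, which likely explains the early lag in MLE-12.

Your cells stay submerged under equal volumes on identical inserts, so liquid height and starting concentration already match. There is no separate film to measure or top up. Run your usual blanks and barrier checks, and compare the two-hour percentages as planned.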